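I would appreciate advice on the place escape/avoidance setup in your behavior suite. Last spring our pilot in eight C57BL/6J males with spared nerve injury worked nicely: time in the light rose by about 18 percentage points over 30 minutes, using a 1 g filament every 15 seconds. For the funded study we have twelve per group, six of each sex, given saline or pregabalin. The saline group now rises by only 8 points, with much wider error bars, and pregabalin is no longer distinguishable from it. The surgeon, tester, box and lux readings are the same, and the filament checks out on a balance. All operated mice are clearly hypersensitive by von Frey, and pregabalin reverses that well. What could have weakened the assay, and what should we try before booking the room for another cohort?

My best bet is that adding females changed the response, since a protocol that works in males may produce no avoidance in females, even hypersensitive ones. Males rising by 18 points and females by about zero would average close to your 8, with a wider spread. How often this happens, and why, is uncertain.

Plot each saline animal's time course by sex first, in five-minute bins, because total light time can hide the difference. If only males rise, compare pregabalin with saline within males and report the females as inconclusive, since they had no avoidance to reduce. Keep females in the study. If they hug the dark from the outset, dim the light side. If they explore but don't shift, try more frequent stimulation, prior training confined to each chamber, or a 1.4 or 2 g filament, checking that shams still ignore it.

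If both sexes weakened, look at run order, because odor from the opposite sex can compete with the task. Test them on separate days and clean the box and mesh between animals. Injection stress is another candidate if the pilot mice weren't injected, and a few days of handling and saline injections should help. Also confirm that the postoperative day matched.

If none of that shows a pattern, a pilot of eight may simply have overestimated the effect. Before booking, try the revised conditions in a few injured and sham mice of each sex, then size the cohort using the current SD and an effect below 18 points. Pool only if both sexes show similar avoidance. If avoidance stays weak, conditioned place preference to pain relief is a reasonable fallback.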